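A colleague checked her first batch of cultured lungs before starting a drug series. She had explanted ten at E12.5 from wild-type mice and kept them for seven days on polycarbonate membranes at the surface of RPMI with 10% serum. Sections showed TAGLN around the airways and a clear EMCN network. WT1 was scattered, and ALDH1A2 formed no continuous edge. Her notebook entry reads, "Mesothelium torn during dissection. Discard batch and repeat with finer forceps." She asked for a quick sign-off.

The staining does not justify discarding this batch. Her standard comes from lungs in the embryo, whereas well-handled explants can express both WT1 and ALDH1A2 unfaithfully after a week. No face of the tissue is guaranteed to retain an outline, and new forceps may well produce the same picture. Her TAGLN and EMCN results are what normal cultures should show.

She should restain spare sections from several lungs beside identically processed, uncultured E14.5 lung. If that reference also fails, the staining needs troubleshooting. If it has a proper border, culture is the likely explanation. The entry should then read "mesothelium not assessable", with no claim of tearing or cell loss. Little is known about this effect, including whether the cells leave or change identity.

For future batches, she should base acceptance on markers confirmed across independent day-seven controls. TAGLN and EMCN are a good start, and ACTA2 and POSTN are reasonable additions. KDR is a poor choice because it also becomes unreliable. Someone blind to sample identity should then verify that untreated lungs pass the new criteria.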